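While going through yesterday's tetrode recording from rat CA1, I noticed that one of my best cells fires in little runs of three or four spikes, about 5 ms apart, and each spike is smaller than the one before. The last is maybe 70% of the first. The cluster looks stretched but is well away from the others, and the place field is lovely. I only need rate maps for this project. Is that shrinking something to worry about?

No, that's normal. You're describing complex spike bursts, the classic signature of a CA1 pyramidal cell. The spikes shrink mainly because sodium channels haven't fully recovered from inactivation between them, and a drop to 70% at 5 ms intervals is entirely typical. It also explains the stretched cluster, since the later spikes get smaller on all four wires and trail towards the origin in amplitude plots.

Keep it as one unit and draw the boundary generously enough to include that tail. If your sorter splits off the small spikes, merge them back. You'll recognise them by their similar amplitude ratios across wires and a lopsided cross-correlogram, with small spikes following large ones by a few milliseconds. It's also worth a glance to see that the tail clears your detection threshold, though losing a few late spikes would mostly just lower the peak rate a little.

With the usual clean refractory period of 1 to 2 ms, go ahead and make your rate maps using all the spikes.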